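## Carbon coatings can open under an ionic liquid

When you vapor-deposit ionic liquids on evaporated carbon to study wetting, it is natural to confirm coverage by XPS and assume that the coating stays put. Before dosing, 20 nm of carbon does almost completely suppress the signal from an indium tin oxide (ITO) support. Yet after dosing, ITO can appear exposed, so the initial XPS does not prove that your droplets sit on carbon. The evidence is unquantified SEM images.

What you see depends on the liquid and the dose. On 20 nm of carbon, 200 monolayers (ML) of [C2C1im][NTf2] leaves uncovered ITO. At that dose, [C8C1im][NTf2] stays continuous but can develop pinholes containing nanodroplets. With [C2C1im][OTf], ITO already shows at 100 ML, in gaps where small droplets lie between larger ones. With 100 ML of [C8C1im][OTf], carbon detaches at the coating's edge, and droplets lie on the formerly coated area.

The cause isn't established: the liquid may partly dissolve, displace or lift the carbon, or release a poorly attached coating. In any case, droplet shapes in those regions cannot be attributed to carbon alone.

These observations apply to imidazolium liquids on electron-beam-evaporated carbon over ITO, imaged days after deposition. Whether graphite, sputtered carbon, or coatings on other supports stay intact isn't established, so check those too, as you would any new liquid.

## Finding a dose the coating survives

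Compare wetting only at matched doses that leave the coating intact, since dose itself changes droplet formation. On 20 nm of carbon, 100 ML is a workable starting point for the two NTf2 liquids. At that dose, both C8C1im liquids spread completely, and treating the surface as carbon remains reasonable away from edges. For [C2C1im][OTf], a safe dose isn't established, so begin below 100 ML and check.

To test a dose, examine droplet gaps and pinholes by high-magnification SEM. Compare your highest-dose sample with a dosed bare support and a coated sample handled identically without liquid. Look for the texture of bare ITO and for small droplets within the gaps. SEM cannot show the coating beneath droplets, and appearance alone does not identify ITO chemically. Confirm suspect gaps by AFM step heights or a stronger indium XPS signal after dosing, although liquid can mask that signal. Exclude damaged regions and edges from your analysis.

If both coated samples have openings, fix the coating or its handling. If only the dosed one has them, lower the dose and image again. If neither has them, proceed with your wetting comparison at that dose for that liquid.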